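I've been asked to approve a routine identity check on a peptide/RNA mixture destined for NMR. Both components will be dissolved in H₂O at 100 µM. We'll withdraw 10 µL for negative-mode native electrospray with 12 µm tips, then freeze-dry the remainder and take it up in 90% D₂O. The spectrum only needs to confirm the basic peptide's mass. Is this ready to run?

One preparation serves two instruments, so I should trace what passes between them. Additions made for one method can smother the response in another. Heavy water would do that here: it can make peptides vanish from negative-ion spectra, apparently through sodium adduction, while RNA remains. I might then reject a good mixture.

But it has to be in the sprayed liquid, and our aliquot leaves before any is added. Basic peptides can give strong negative ions from ordinary water, even alongside RNA.

I'll approve the plan as written. We'll calibrate normally, spray with the 12 µm tips, and compare the measured mass with the calculated, undeuterated value.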